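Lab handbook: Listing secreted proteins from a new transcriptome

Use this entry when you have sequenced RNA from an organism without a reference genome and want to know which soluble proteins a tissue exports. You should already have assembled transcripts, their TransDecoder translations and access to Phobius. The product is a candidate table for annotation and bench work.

A table filtered after one Phobius run can omit secreted proteins by misfiling them as membrane proteins. When TransDecoder starts translating too early, the displaced signal peptide can score as a transmembrane helix.

1. Submit every translation to Phobius, since even 5′-partial entries may contain the real start.
2. Collect entries lacking a signal peptide whose helix begins in about the first 70 residues. This limit is untested, so extend it if rescues remain frequent near the boundary.
3. Cut each sequence so that it begins at the closest methionine before the helix. Searching upstream preserves the hydrophobic core. Log the cut, or write "unresolved" if there is no methionine.
4. Repeat Phobius, accepting only cuts that produce a signal peptide. This is the step that recovers the missing proteins.
5. Pool these with the original positives, then exclude anything with a remaining helix. Excluding earlier would throw away the recoverable entries.
6. Label the rescues and compare them with homologs, because shortened membrane anchors can mimic signal peptides. Conservation of the deleted segment argues against the cut.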